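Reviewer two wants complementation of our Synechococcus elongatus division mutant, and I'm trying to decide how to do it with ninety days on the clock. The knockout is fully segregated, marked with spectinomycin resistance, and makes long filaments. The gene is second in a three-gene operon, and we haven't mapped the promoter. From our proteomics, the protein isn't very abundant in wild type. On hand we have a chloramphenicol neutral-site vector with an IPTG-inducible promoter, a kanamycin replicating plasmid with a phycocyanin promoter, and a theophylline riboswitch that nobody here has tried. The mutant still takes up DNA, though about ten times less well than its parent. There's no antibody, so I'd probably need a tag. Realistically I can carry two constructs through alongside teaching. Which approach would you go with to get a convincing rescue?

I'd put both constructs in the chloramphenicol neutral-site vector under IPTG control, one untagged and one with a C-terminal 3xFLAG. The untagged rescue answers the reviewer even if the tag disrupts function. The phycocyanin plasmid risks overexpression, which can itself cause filaments, and the riboswitch is only worth adding if promoter leak proves toxic.

- This week, check the third gene's transcript by RT-qPCR. If your cassette is polar, replace the tagged construct with one carrying genes two and three.
- By week three, transform the mutant using several times your usual cells, 1 to 2 µg DNA and an overnight dark incubation. Select on 5 to 7.5 µg/mL chloramphenicol, and include empty vector.
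- Transform wild type the same day. If the mutant yields nothing, you can knock out the native gene in these transformants.
- By week eight, confirm integration and the knockout by PCR in three independent clones.
- Test 0, 10, 100 and 1,000 µM IPTG for four to six days, diluting to keep cells growing so that old filaments clear.

Measure about 200 cells per clone and show length distributions beside wild type and the empty-vector mutant. The promoter is leaky, so you may get rescue without IPTG. That still counts, provided the empty-vector control stays filamentous.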